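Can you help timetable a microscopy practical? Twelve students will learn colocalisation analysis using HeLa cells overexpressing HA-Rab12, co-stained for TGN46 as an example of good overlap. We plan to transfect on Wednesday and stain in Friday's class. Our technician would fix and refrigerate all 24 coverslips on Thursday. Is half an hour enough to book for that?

Thursday contains an irreversible step, applied to a protein that is only partly membrane-bound. Whatever is floating free at that moment stays for good, and can drown out the localised signal. Cytosolic Rab12 can do this to its Golgi pool with a tag on either end, so your example of good overlap could score poorly, with no rescue possible on Friday.

Book about ninety minutes, so that the technician can remove the cytosol first, in batches. Each needs two washes in cold acetate buffer, 5 minutes on ice with 40 µg/mL digitonin, and 5 minutes in fivefold buffer with a rinse before and after, followed by fixation. Since results aren't consistent between labs, also book a rehearsal the week before, and compare extracted with directly fixed coverslips to confirm that the Golgi really becomes clearer.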